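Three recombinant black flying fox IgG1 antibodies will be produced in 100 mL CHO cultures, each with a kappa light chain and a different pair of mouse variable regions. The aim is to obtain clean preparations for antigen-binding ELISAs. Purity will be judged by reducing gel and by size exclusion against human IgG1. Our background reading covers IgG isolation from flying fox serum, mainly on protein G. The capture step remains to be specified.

Although flying fox serum IgG can favour protein G, this recombinant IgG1 purifies on protein A too, and the product binds antigen at least as well. The serum literature gives no reason to exclude it.

Each clarified harvest will be loaded onto protein A, washed at pH 7.4 and eluted at a verified pH of 3.0. Flow-through will be retained, since comparable purity does not guarantee comparable yield. We expect bands near 50 and 25 kDa and a peak coinciding with human IgG1. All three antibodies will be captured on protein A.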